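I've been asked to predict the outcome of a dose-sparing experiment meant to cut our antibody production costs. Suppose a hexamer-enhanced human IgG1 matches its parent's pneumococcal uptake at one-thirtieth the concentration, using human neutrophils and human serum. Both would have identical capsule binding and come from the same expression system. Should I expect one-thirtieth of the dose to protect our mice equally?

Better binding can't be flattering the mutant, since the two bind alike. What bothers me is carrying a ratio across species when both of its terms depend on host proteins. If the weaker performer gains more from the new host, the ratio shrinks.

That can happen here. Wild-type IgG1 that seems nearly dead in human serum can drive uptake in mouse serum and protect mice, probably through better use of mouse complement. The saving could be around threefold, though that figure rests on a single antibody family. Cutting thirtyfold might leave our animals underdosed.

I'll promise no number yet. First I'll titrate both antibodies twofold from 8 µg/mL in 2.5% serum from our strain, raising that only if the mutant barely clears background, with a matching set in mouse serum heated at 56°C for 30 minutes. If the gap narrows, I'll budget for a smaller saving. Those curves can't establish a protective dose, so I'll then test the parent in mice at one and three times the mutant's dose.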